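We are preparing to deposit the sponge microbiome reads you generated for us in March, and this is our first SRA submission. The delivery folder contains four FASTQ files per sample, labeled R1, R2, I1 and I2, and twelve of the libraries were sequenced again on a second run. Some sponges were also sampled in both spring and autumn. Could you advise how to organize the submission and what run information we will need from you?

Create one BioProject, with one BioSample per sponge per sampling date, and submit R1 and R2 as paired reads. I1 and I2 are index reads and aren't needed once samples are demultiplexed.

- Register BioSamples with the MIMARKS survey host-associated package for amplicons, or MIMS for shotgun data. Use "sponge metagenome" as the organism and the species as host, with collection date, location and coordinates.

- Give spring and autumn samples separate BioSamples, adding a sponge ID attribute to link them. This also prevents replicates being rejected for identical attributes.

- For each resequenced library, keep the same BioSample and add a second metadata row with its own file pair. Rows need unique library IDs, so add a run suffix and explain in the design description that it is the same library.

- Upload gzipped reads without quality filtering or merging, and make sure filenames differ between runs. Include any blanks and mock controls.

From us, you'll need the instrument model for each run, read length, library preparation method, any target region and primers, whether adapters or primers were trimmed, and which files came from which run. For 16S data, choose strategy AMPLICON, source METAGENOMIC, selection PCR and layout paired.

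You can set a future release date, so submit early and have the accession ready for your manuscript.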